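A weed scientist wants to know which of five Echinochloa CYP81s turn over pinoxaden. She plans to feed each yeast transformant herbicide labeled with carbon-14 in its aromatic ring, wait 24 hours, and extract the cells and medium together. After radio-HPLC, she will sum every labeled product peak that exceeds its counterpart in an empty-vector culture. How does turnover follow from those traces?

Each product that retains the labeled ring gives a signal in proportion to its amount, whatever its oxidation state. Changes that occur without the P450, including background ester hydrolysis, also appear in the empty-vector trace. The excess in a product peak therefore reflects P450-dependent conversion.

Day-long pinoxaden feedings mislead when the analyst searches only for the plant's alcohol, because active grass CYP81s give the carboxylic acid with no alcohol detectable in the medium. Her readout does not select a product in advance. The acid keeps the label and is counted like any other peak, as is any extractable product held in the cells.

The ordinary calculation thus applies. Express each product peak as a fraction of the total radioactivity in its trace, subtract the corresponding empty-vector fraction, and add up the excesses that stand above background variation. The sum estimates the share of recovered label converted through the P450 in those cultures. She should run the experiment as designed and score the five transformants by that sum.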